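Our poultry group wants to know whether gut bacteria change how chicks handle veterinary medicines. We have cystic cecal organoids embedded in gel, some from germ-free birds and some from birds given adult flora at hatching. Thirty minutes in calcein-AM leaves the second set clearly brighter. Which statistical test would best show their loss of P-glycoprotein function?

No test on these images can tell you whether function fell or rose. Microbes can boost both the pump and the esterases that make this dye glow, although that needs checking in chickens. Inward-facing pumps also leave exported dye inside the cyst.

Compare initial calcein-AM hydrolysis per milligram of lysate protein to look for confounding, without using it as a correction factor. Then prepare tight, polarized insert monolayers from individual birds. Follow rhodamine 123, which is already fluorescent, in both directions with and without tariquidar, and test the group difference in inhibitor-sensitive efflux.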